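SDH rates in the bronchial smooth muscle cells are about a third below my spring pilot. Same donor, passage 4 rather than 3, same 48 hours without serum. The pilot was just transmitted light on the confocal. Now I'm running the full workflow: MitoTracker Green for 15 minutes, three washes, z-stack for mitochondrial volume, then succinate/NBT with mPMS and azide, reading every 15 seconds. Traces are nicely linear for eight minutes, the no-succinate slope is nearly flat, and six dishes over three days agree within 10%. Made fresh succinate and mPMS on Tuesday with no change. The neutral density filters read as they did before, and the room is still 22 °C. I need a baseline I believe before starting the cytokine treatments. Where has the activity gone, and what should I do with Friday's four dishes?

My best bet is the MitoTracker Green itself. Even routine loading (200 nM for 15 minutes) can lower SDH activity in these cells despite washing and mPMS, possibly by binding mitochondrial thiols, so your linear, reproducible rates are probably underestimates. Next come reactive oxygen species from illuminating the dye or the extra handling, then a real change in the cells since spring, although one passage alone is a weak explanation.

On Friday, use one batch of reagents, keep the time out of the incubator equal, and run these dishes:

1. Repeat the pilot, with transmitted light only. This is your baseline. If it is also low, look to the cells or reagents, including confluence, the serum lot before starvation and the NBT stock.
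2. Mock load with DMSO and wash three times. A drop here implicates handling, so use fewer, gentler washes with warm buffer.
3. Load MitoTracker and wash, but use no fluorescence excitation, even to focus. A drop that first appears here implicates the dye.
4. Run the full workflow, but stack only a zoomed region, then record SDH over a wider field containing several scanned and several unscanned cells. Lower rates in just the scanned cells point to light damage.

Dishes 2 and 3 are the key pair. Keep SDH acquisition settings identical throughout, and draw regions as you did in spring, since mitochondrial masks and whole-cell outlines give different mean ODs. With your 10% scatter, single dishes should reveal a loss of a third, but may miss two smaller effects.

If the dye is responsible, rebuild the baseline rather than applying a correction factor. Dropping to 50 to 100 nM may not remove the bias, so switch to matrix-targeted GFP, which appears to spare SDH. Add CellLight Mitochondria-GFP for 24 hours before serum withdrawal, and check that labelled, imaged cells match unlabelled ones, using 20 to 30 cells each. GFP gives higher volume densities than MitoTracker, so use one label throughout.

If light is responsible, lower the 488 nm power, raise the gain, drop averaging and take only the slices you need, until scanned and unscanned cells agree. Keep the stack before the assay, because formazan obscures fluorescence. If neither fix is practical, measure volume with dye and SDH without it in sister dishes, which gives only population averages. Settle this before adding cytokines, which could change sensitivity to the dye or to photodamage.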